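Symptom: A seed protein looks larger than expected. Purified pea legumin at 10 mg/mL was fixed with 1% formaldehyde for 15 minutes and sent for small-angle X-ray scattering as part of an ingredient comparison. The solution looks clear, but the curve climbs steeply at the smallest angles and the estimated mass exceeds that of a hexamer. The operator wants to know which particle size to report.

Likely cause: The fixative may have created the larger particles. At 1%, formaldehyde can aggregate isolated proteins in 10 minutes or less, so withhold the size for now.

Check: Measure unfixed legumin from the same batch, subtract matched buffers, and superimpose the curves. Added intensity below q = 0.5 nm⁻¹ implicates fixation. A crystal structure alone is an inadequate reference, because the starting material may already contain oligomers.

Remedy: Begin again with fresh protein and BS³, which ordinarily has little effect on scattering at 1-10 mM over an hour. Dissolve it immediately before use in amine-free buffer near pH 7.4. Try 1 mM for 30 minutes, then add Tris, pH 8, to 20-50 mM. Where formaldehyde is mandatory, 0.1% largely preserves the curve for about 20 minutes. Stop it by then with 500 mM Tris, pH 8.

Verification: Look for linked subunits on a denaturing gel, keeping formaldehyde samples unheated, and repeat the overlay, since few proteins have been examined this way. Do not assume gel filtration or methanol-free formaldehyde will cure the fault.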